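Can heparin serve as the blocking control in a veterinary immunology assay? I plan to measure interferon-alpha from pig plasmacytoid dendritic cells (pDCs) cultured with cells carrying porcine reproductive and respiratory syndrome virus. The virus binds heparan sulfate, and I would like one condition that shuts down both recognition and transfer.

Test it first. With human pDCs and an HTLV-1-infected line, 50 U/mL heparin increases contacts and interferon without detectably affecting transmission. Whether your virus behaves likewise is open.

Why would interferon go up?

That isn't established. Heparin might bridge pDCs to the virus-bearing matrix, or boost their responsiveness or uptake while separately clumping cells.

Compare untreated wells with several doses within each pig, assay transfer separately, and include a known inhibitor in both assays. Also test TLR7 agonist responses with and without heparin. Accept a recognition block only if interferon falls while those responses hold, and a transfer block only if transfer falls.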